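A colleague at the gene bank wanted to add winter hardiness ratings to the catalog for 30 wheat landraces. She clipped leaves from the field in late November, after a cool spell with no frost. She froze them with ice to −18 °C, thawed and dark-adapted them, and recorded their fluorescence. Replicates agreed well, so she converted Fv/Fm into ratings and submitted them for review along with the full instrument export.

These ratings should wait, chiefly because of the collection date. Wheat leaves that have hardened without prolonged frost can give repeatable readings that say little about overwintering. Reanalysis cannot supply the missing exposure.

She can examine the run today using her export. She should average trapping (TRo/CS), electron transport (ETo/CS) and reaction-center density (RC/CSo and RC/CSm) by landrace, then correlate each with dissipation (DIo/CS = Fo − TRo/CS). A usable run typically gives four negative coefficients, around −0.4 to −0.8. Positive or mixed signs point to inadequate acclimation.

For the catalog, she should return near winter's end, before growth begins, for about ten injury-free leaves per landrace. The dark freezing cycle should run at 1.5 °C per hour from 0 to −18 °C, pause four hours, and climb equally slowly to 2 °C. Once the new run passes the check, high values of those four indicators should earn the best ratings, since Fv/Fm is less dependable. The check was developed retrospectively, so regrowth tests should confirm any landrace listed as especially hardy.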